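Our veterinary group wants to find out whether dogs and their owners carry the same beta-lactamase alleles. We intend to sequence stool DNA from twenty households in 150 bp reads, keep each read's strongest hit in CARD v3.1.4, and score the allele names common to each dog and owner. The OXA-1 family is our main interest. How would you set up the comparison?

Resolve the names before scoring matches. Short reads tie among nearly identical references, so one gene can look like several shared alleles. In your release, OXA-140 and OXA-33 are truncated versions of OXA-4 and, with OXA-31, lead the hits where assembly gives OXA-4. The shorter entries might prevail through their order in the database or through a ranking that takes reference length into account.

Align your hit references with their family and trace short entries to full-length alleles. I would then assemble each stool sample separately and compare complete genes with the references, checking coverage and second-best matches.

A name from tracing alone has to earn your trust. Put simulated 150 bp reads from OXA-4 and each close relative, including OXA-1 and OXA-31, through the pipeline separately. Should only OXA-4 give the truncated labels, try folding them into that candidate, counting reads once and documenting the labels.

Score a shared allele when complete genes or reads covering its distinguishing positions support it in both dog and owner. Record unresolved matches at family level.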